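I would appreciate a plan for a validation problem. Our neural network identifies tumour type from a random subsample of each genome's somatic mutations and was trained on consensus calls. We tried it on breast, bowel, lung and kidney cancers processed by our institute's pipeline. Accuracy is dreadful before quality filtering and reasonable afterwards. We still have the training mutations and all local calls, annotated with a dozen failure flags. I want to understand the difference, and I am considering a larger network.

Blaming a dozen kinds of noise and replacing the network would probably misdiagnose this. One context-specific artefact can do most of the damage, and removing it alone can close about four-fifths of the gap with all other failed calls still present. The likely reason is that it biases every sample the same way and displaces real mutations from your subsample. Other architectures are vulnerable too.

1. Set aside some tumours of each type. Score the rest with and without filtering, using frozen weights and averaging over repeated subsamples.

2. For each cancer type, tabulate the 96 trinucleotide substitution classes in failed, passing and training calls. Rank the classes by their excess among failures. A class inflated in all four organs is a strong suspect.

3. Examine the bases further out from the leading classes, watching especially for single-base repeats such as guanine runs.

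4. Take out one suspect at a time, leaving everything else in place. Select its calls by failure flag or repeat context so that genuine mutations of that class survive. Rescore and calculate: share recovered = (accuracy after removal − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). This is the decisive step, because counting false calls does not tell you how much harm they do.

5. Test the best candidate on the tumours you set aside. As a control, remove the same number of failed calls from other classes, which shows whether merely having fewer false calls explains the improvement. If no suspect stands out, remove candidates cumulatively.

The four-fifths estimate has a narrow basis and may not hold for exomes, other platforms or broad errors such as germline contamination, so report the share you measure. Keep full filtering for actual predictions. If filtered accuracy still trails your original validation, investigate that separately, since callers or cohort biology may differ.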